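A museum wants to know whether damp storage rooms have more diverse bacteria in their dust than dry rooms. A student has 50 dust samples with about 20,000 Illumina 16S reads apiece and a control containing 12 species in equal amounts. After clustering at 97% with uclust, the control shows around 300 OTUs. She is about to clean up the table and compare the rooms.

**1. The usual approach is to raise the abundance cutoff until the control shows 12 OTUs. Why can this damage the dust data?**

Each control species supplies roughly a twelfth of its reads and survives severe filtering. Dust contains many real organisms as scarce as the artefacts. A cutoff that makes the control perfect can therefore remove much of the diversity she wants to compare.

**2. How should she choose a filter?**

She should remove PhiX and other non-16S reads before clustering and chimera checking, then delete OTUs with just one or two reads overall. Her provisional cutoff is 0.00005 × total reads, or about 50. An OTU found in only one sample would need 0.25% of that sample's reads to pass.

Without looking at room labels, she should tabulate retained OTUs in every dust sample and the control at, say, 10, 25, 50, 100 and 200 reads. She keeps 50 unless it removes credible OTUs abundant in a few samples, in which case she lowers it. This value is conventional, and real losses are uncertain because nobody knows the dust's true richness.

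**3. What if the control is still several-fold too rich, and how does she finish?**

She confirms that all 12 species are present and compares segments of the surplus sequences with their references. Segments from different parents indicate missed chimeras, and matches to dust libraries suggest contamination. She then reprocesses everything with UPARSE, mothur or a denoiser. This matters most, because uclust can leave hundreds of spurious OTUs and these usually leave far fewer.

Foreign reads in the control provide an estimate of leakage, which a whole-table filter cannot remove, so trace detections deserve caution. After repeating the mild filtering, she rarefies to one depth and checks whether the room difference survives across cutoffs. She reports richness as relative among samples sharing primers, platform and processing.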